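Cleaning a sample can remove the very thing you meant to measure. Bacteria that clump on seedling roots, for instance, form thick coats that largely shear off during rinsing. Count what remains, and an excellent colonizer may look ordinary beside a strain that never clumps.

Biochemists run the same risk when they spin debris out of worms ground up without detergent. Membranes sink too, taking attached proteins along. If more of a protein sinks in a mutant, the remaining liquid falsely suggests that the mutant contains less.

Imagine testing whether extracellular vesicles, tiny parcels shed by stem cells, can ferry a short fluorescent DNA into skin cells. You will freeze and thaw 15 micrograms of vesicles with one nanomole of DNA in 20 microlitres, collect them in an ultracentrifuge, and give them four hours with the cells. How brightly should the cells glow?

Once again, something is poured away before anything is measured, so losses will go unseen. The ultracentrifuge does the rinsing, and the loaded vesicles are at risk. Expect little glow, even from a capable carrier.

With so little material, one such spin can eliminate almost all the vesicle-associated signal, probably because the vesicles are poorly recovered. Unless you have shown that yours come back, give the cells the entire mixture, in a final 250 microlitres. Give other cells DNA alone at the same concentration, 4 micromolar. Wash both sets of cells and measure the difference in brightness.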